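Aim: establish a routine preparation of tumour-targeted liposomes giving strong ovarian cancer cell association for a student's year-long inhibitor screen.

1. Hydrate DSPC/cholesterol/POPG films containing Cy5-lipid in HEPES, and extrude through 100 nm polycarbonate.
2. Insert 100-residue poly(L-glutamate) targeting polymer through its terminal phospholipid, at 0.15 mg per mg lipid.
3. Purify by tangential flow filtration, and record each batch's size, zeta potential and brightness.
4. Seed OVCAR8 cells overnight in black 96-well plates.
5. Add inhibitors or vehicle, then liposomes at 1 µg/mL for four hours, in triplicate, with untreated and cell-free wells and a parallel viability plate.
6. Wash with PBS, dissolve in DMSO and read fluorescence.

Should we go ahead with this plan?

The screen depends on most of the fluorescence reflecting polymer-driven binding, so I want to trace where the signal comes from. Dissolving washed cells in DMSO combines bound and internalised liposomes, which suits an association assay. Cell-free wells reveal sticking to plastic, the viability plate flags cell loss, and brightness records allow comparison between batches. Filtration should remove most free polymer. None of those steps worries me much.

I am less comfortable with how the polymer is presented. Poly(L-glutamate) is not a conventional high-affinity ligand. Its attraction to cancer cells probably depends on many weak contacts acting together, as a dense layer adsorbed onto a positively charged particle would allow. Here each chain is attached by one end to a negatively charged POPG membrane, which will repel it into solution.

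Taking the polymer as roughly 15 kDa, I estimate a little under one mole percent, or several hundred chains per liposome, spaced roughly 7 nm apart. That is appreciable coverage, but it would form a diffuse, mobile layer that may lack the closely packed contacts needed for strong binding. It could even reduce association by repelling the negatively charged cell surface.

Would the planned checks notice? Size and brightness could look excellent, and zeta potential will be negative with or without polymer. With no uncoated liposome comparison, modest background uptake could pass for targeting, and the student could spend a year screening inhibitors of the wrong process.

I would make two changes before adopting this preparation. I would adsorb unmodified poly(L-glutamate) onto a cationic surface, such as these liposomes precoated with poly(L-arginine). I would then compare that preparation with uncoated and end-anchored versions on OVCAR8 cells at the planned dose and time, requiring a clear brightness-corrected gain before screening. I am moderately confident that end anchoring would give weak targeting, and this short comparison would settle it.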